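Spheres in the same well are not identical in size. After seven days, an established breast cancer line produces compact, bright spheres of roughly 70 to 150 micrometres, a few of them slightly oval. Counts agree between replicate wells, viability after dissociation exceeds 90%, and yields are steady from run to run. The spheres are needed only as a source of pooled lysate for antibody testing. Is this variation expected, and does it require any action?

Yes, that variation is expected, and it needs no action. Compact, bright spheres of 70 to 150 micrometres are typical of a healthy seven-day culture. Cells start dividing at different times and grow at different rates, and neighbouring spheres sometimes fuse, which accounts for both the spread and the occasional oval.

Your consistent counts, high viability and steady yields are the checks that matter. Pooling averages out differences between spheres, so there is nothing to gain from selecting by size. Keep the same seeding density and harvest day.

If you don't already have a lysis routine, this one suits western blots:

- Collect the spheres at about 200 to 300 g for five minutes and wash twice in cold PBS, since albumin from the medium can inflate the protein reading. There is no need to dissociate them, and trypsin can clip the surface proteins you may want to detect.
- Lyse in cold RIPA with protease inhibitors, using roughly 100 microlitres per million cells, for 20 to 30 minutes on ice. Add phosphatase inhibitors for phospho-specific antibodies, and sonicate briefly if clumps remain.
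- Clear at about 14,000 g for 10 to 15 minutes at 4 °C, measure protein by BCA, and store single-use aliquots at minus 80 °C. Around 20 micrograms per lane is a good starting load.

For immunoprecipitation, a milder NP-40 buffer is better at preserving native epitopes and complexes. Either way, make one batch large enough for the whole series, so that every antibody is compared on identical material.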